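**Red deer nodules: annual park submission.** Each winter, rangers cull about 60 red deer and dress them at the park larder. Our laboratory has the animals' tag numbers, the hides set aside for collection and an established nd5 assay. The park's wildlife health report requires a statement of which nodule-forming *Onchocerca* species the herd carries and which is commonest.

Simply collecting the hides and typing their nodules can miss *O. flexuosa* altogether, because skinning tends to separate the species.

1. Reach the larder before trimming, which can remove nodules.
2. Tag hide and carcass alike, so that mixed infections can be recognised.
3. Check the hide's underside, where *O. jakutensis* nodules adhere.
4. Above all, check the carcass fascia along the back and thighs, because *O. flexuosa* mostly stays over the back muscles.
5. Identify worms from both, since location does not prove species.
6. Without carcasses, enter *O. flexuosa* as "not adequately sampled", because it could still be widespread.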